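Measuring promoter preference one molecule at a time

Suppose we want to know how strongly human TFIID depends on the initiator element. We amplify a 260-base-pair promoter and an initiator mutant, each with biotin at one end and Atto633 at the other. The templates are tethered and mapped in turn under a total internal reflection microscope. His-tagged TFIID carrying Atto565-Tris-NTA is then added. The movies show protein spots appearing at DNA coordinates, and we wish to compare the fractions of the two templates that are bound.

Some of those spots may reflect attraction between the labels, because Atto633 on DNA has been reported to interact with Atto565-Tris-NTA. Such events fall exactly on DNA positions and escape off-target background subtraction. With a true bound fraction p and an independent artifact fraction a, we observe p + (1 − p)a, which inflates the weaker template most. Bleaching leaves the dye's remnants attached, so the remedy is to cut the dye off.

Remake both templates with an NdeI site about six bases from the labeled primer's 5′ end, confirming that each is cut only once, clear of the footprint. Map the DNA and fiducial beads in dim light. Digest in the dark, with the stage still, for a time that gave maximal spot loss in a pilot. Wash, reimage, correct drift, and exclude spots that still fluoresce. Only then add TFIID and score against the saved coordinates.

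The evidence is qualitative, covers one dye pair on one surface, and does not establish stickiness after bleaching. Compare cut and uncut mutant DNA with labeled protein and with free label, and omit digestion if they agree.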